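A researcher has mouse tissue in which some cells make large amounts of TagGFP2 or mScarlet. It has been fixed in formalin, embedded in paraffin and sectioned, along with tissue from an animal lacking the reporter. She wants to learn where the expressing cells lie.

**Why should she hold off on immunostaining?**
Enough fluorescence may remain to locate the cells within an hour. Staining takes two days, and heated retrieval can eliminate that remainder.

**What should she do first?**
She should melt the wax at 60°C, allow 3 minutes each in xylene, fresh xylene, 95% ethanol, 75% ethanol and water, then apply aqueous DAPI antifade and image both tissues identically.

**Does darkness prove there is no expression?**
No. Even abundant reporters go dark in some laboratories. She should test her processing by immunostaining a neighboring section of known positive tissue.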